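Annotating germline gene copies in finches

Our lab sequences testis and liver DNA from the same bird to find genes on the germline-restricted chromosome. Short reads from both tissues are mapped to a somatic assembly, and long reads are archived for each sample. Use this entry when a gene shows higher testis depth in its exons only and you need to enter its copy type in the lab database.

1. Enter "unresolved" initially. Complete copies mimic retrocopies when their introns are too divergent for short reads to map.

2. Map both tissues' long reads with a genomic aligner, because longer reads can recover those introns. Enter "complete duplicate" if the testis excess spans exons and variant-rich introns.

3. Separately realign candidate, clipped and unmapped long reads with splice-aware GMAP, because genomic aligners can overlook intronless copies. Enter "retrocopy" if testis-specific reads join exons directly.

4. Otherwise, keep "unresolved", since a missing long-read excess does not exclude a retrocopy.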